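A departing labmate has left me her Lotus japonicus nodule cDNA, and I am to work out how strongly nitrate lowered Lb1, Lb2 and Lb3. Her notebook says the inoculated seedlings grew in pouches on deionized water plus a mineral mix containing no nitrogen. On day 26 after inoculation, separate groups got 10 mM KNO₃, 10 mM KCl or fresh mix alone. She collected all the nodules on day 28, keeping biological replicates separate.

The usual calculation divides control expression by treated expression, and its weakness appears when the control feed contains nitrate. Even 0.5 mM, which lets plants nodulate, can strip out about a third to two-thirds of these transcripts. Losing a fraction f beforehand multiplies the measured fold repression by (1 − f).

Her mix had no nitrogen, though, and the water was deionized. That makes f zero, so the usual calculation is right for these samples. I need neither a correction nor another batch of plants.

First, I will match the tubes to her three groups. They share a harvest day, so the natural decline of Lb1 and Lb2 with nodule age will not confuse the comparison.

Second, I will run each gene by itself, because a pooled signal would mostly reflect Lb3. To tell the nearly identical pair apart, I will use an Lb1 assay with a primer in its 3′ untranslated region and an Lb2 assay with a primer in its 5′ untranslated region.

Third, I will turn the Cq values into quantities using each assay's efficiency. After confirming that ubiquitin and eIF4A hold steady across her groups, I will normalize every sample to their geometric mean.

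Fourth, I will compare the KCl pouches with those given mix alone. They should look alike if added salt is unimportant. I will also measure class 1 phytoglobin, which ought to climb at this nitrate dose. Seeing it go up while the leghemoglobins go down would help rule out a general loss of RNA.

Finally, I will divide the mix-only mean by the KNO₃ mean for each gene and calculate an interval from the biological replicates. I will write this up as fold repression of transcripts after two days at 10 mM, relative to nitrate-free controls. Protein content and nitrogen fixation would take their own measurements. I can set up the plates today.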